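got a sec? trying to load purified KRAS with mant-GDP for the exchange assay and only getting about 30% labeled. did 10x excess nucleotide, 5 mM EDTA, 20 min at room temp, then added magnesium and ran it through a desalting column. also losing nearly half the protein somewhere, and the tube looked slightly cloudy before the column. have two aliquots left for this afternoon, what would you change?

My best bet is that KRAS is precipitating during the EDTA step, since it's unstable without magnesium and nucleotide. I'd raise mant-GDP to 20-fold excess, add it before the EDTA, and keep the protein around 50 µM. Use pH 7.5 buffer with 100 mM NaCl, 1 mM DTT and 5% glycerol, and check that your EDTA stock is neutralized.

Check the storage buffer too. If it contains 5 mM magnesium, your EDTA was used up, which would explain the poor loading, and any free GDP competes with the label. In either case, first exchange into nucleotide-free buffer with 0.5 mM magnesium.

Spin one thawed aliquot hard and try a quarter of it with 5 mM EDTA for 30 minutes at room temperature in the dark. Stop with 20 mM MgCl2, leave on ice for 30 minutes, spin again and desalt into magnesium-containing buffer. If it still clouds, halve the protein concentration and load on ice for about two hours.

Run a Bradford on the input, supernatant and eluate, since mant skews A280. Loss before the column means precipitation, while loss across it calls for a spin desalter matched to your volume.

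Keep the second aliquot frozen until this works. Even 30% labeling usually gives usable exchange rates, so any of the first batch you have left is worth trying today.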